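A microbiologist would naturally assume that more ultraviolet light produces more mutants. Yet some environmental pseudomonads yield few extra mutants at a customary high dose and many at a much lower one. Heavy killing is probably responsible, since a mutant must survive to be counted.

In mass spectrometry imaging, tissue is sprayed with a crystalline coating that helps molecules ionise. A little peracetic acid in the spray strengthens the salicylate signal, but a modest excess is worse than none, probably in part because the crystals coarsen. In both cases, a helpful treatment also does harm, which eventually dominates.

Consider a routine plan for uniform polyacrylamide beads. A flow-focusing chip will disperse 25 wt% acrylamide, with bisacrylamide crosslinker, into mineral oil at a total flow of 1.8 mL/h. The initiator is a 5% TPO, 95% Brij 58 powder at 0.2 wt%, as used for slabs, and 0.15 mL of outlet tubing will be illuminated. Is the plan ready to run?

The initiator dose has been adopted with no gentler comparison, so its costs may already outweigh its benefit. Like the acid, it can disturb the physical form of the product. The powder is mostly surfactant, and a slab cannot show what that does to droplets. With N-acryloyl glycine, even 0.1 wt% ruins uniformity, probably by turning dripping into jetting. We should suspect small, uneven beads here too, although the chip and monomer differ.

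Screen before running. Since 0.001 wt% cures 25 wt% N-acryloyl glycine in about 20 minutes, use tenfold steps, much wider than the acid's narrow window would allow. Compare the planned loading with 0.02, 0.002 and 0.0002 wt%, keeping the monomer concentrated and illuminating 0.6 mL to provide 20 minutes. Adopt the lowest loading that gels reliably, provided that FTIR confirms conversion and about 100 diameters give a coefficient of variation under 10%.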